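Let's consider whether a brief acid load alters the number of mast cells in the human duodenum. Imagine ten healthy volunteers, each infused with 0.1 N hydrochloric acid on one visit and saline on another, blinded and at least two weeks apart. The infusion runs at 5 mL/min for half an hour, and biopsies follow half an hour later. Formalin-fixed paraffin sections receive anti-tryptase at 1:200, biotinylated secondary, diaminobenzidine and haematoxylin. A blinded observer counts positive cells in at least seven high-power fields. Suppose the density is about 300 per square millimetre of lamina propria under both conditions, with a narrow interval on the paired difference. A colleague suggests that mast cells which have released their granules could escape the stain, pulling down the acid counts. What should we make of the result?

The two visits share the volunteer, infusion and processing, so I would expect ordinary staining and counting errors largely to cancel. The colleague's suggestion deserves thought because it would not cancel: acid could provoke degranulation that saline does not.

To vanish from the count, though, a cell must lose nearly all its detectable tryptase. Mast cells hold very large stores, release is usually partial, and amplified immunostaining generally still picks out a partly emptied cell. I would expect some paler cells and perhaps extracellular staining well before many cells disappeared.

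I also have to ask what that loss would explain. The counts are equal, with a narrow interval. If acid had hidden a fifth of the cells, the true density would need to have risen from 300 to about 375 per square millimetre to leave the observed count unchanged. That means a substantial gain within an hour, coincidentally matched by the loss of staining. Mast cells arrive as progenitors and mature in tissue over days to weeks, so neither recruitment nor division could plausibly supply it.

The other thing acid might change is the denominator, since oedema would expand the lamina propria and dilute the cells. But that also pushes the acid count down, so it would need the same implausibly fast influx to produce a tight null.

I would therefore accept the result: this acid load does not appreciably change duodenal mast cell density half an hour after the infusion ends, within the limits of the paired interval. Escape from staining is unlikely to be concealing anything important. The cells may still have been activated, which would be a separate question for tryptase release or granule morphology, and the count says nothing about later or repeated exposure.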